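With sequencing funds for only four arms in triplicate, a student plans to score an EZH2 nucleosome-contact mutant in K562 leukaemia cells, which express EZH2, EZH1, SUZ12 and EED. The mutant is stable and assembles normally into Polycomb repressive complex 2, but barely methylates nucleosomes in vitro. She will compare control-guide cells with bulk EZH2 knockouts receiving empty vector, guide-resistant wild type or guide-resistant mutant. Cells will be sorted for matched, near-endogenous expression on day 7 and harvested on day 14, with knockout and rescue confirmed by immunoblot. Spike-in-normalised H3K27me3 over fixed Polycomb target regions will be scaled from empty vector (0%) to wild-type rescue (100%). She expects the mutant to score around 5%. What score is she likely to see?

Her 5% estimate assumes that the mutant adds a little activity to a fixed baseline. Leftover H3K27me3 could inflate that, but K562 cells divide about daily, so even the week after sorting should dilute old marks roughly a hundredfold. Spike-in normalisation preserves global differences, and the mutant's stability and matched expression deal with dosage.

The baseline itself needs more thought. Empty-vector cells still have EZH1, which methylates nucleosomes when it joins SUZ12 and EED. Knocking out EZH2 removes its main competitor for those partners, so 0% represents whatever methylation EZH1 can sustain with that advantage, plus the contribution of cells that escaped editing.

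The mutant restores the competition while restoring almost no activity. EZH2 is generally the more abundant paralogue in dividing cells, so a near-endogenous dose of normally assembling mutant should occupy much of the SUZ12 and EED. It would also compete with functional EZH2 in unedited cells. Neither effect would show on an EZH2 immunoblot.

Could that loss outweigh the mutant's own contribution? Suppose, for illustration, that wild-type rescue gives 100 units of signal and empty vector gives 20. If the mutant supplies 4 units and displaces nothing, it scores her expected 5%. If it also halves the residual methylation, the total is 14, and the score is (14 − 20)/80, or about −8%. Losing just a fifth of the residual signal cancels its contribution. A small positive score remains possible if EZH1 contributes very little or its partners are in ample excess, and neither has been measured.

She is therefore likely to see a score below zero, with less H3K27me3 than in empty-vector cells, although its size is uncertain. I would read that as the mutant interfering with the remaining active complex.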